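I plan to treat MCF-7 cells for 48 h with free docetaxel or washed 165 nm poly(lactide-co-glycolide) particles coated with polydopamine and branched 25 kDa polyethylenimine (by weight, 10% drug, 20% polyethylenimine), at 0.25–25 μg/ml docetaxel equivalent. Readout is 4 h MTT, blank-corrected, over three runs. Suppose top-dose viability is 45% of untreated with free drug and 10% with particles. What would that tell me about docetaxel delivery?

The obvious reading is that the particles deliver docetaxel more effectively, since the same nominal dose leaves 10% viability instead of 45%.

The difficulty is what comes with that dose. At 10% loading, 25 μg/ml docetaxel means 250 μg/ml particles, carrying 50 μg/ml polyethylenimine. Free branched 25 kDa polyethylenimine damages membranes and mitochondria, and typically halves the viability of cultured cells at roughly 10–30 μg/ml. Attachment to a surface and adsorption of serum proteins may soften this, but the cells still face a heavy cationic dose for 48 h. Washing removes loose polymer and leaves the bound coating. Only the particle group receives it, and it pushes viability in exactly the direction you would credit to delivery.

The drug concentration adds to the doubt. Your range is about 0.3–31 μM, whereas docetaxel acts on MCF-7 cells at low nanomolar concentrations. The 45% probably reflects a plateau of arrested cells that still reduce MTT, so getting more drug inside may achieve little. A second kind of toxicity could readily take that value to 10%. Blank correction and three runs cannot separate these explanations.

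Run drug-free particles with the same coating at matched particle masses, both alone and mixed with free docetaxel. Extend the series down to about 0.1 nM, so that you can compare potency where the polymer dose is negligible, and confirm killing by cell counts or colony formation. A delivery advantage would be supported if loaded particles outperformed the mixture at doses where empty particles were harmless, especially if LC-MS also showed more cell-associated docetaxel.

As it stands, the result would show that the whole formulation suppresses the MTT signal more than free drug does. The coating could account for the entire difference, so you could not conclude that delivery had improved.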